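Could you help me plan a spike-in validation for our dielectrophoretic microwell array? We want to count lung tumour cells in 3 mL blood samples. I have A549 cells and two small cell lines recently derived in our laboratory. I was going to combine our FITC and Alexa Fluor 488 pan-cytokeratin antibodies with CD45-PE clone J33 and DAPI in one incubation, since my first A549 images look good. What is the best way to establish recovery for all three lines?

Each cell's green signal comes from dye bound to its cytokeratin, so scarce protein means faint cells even with every isoform covered. Your mixture could miss all but a tenth of a weakly expressing line while A549 looks excellent.

Switch to unlabelled IgG1 primaries and amplify with a subclass-specific secondary. Exchange J33, which is also IgG1 and would bind that secondary, for IgG2a clone 5B1.

Stain trapped, fixed, permeabilised cells at room temperature in PBS, 1% BSA, 0.05% Tween 20 and Fc block. The first incubation is 30 minutes with CK3-6H5, AE1 and AE3, initially at 5 µg/mL. The second is 20 minutes with Alexa Fluor 488 anti-mouse IgG1 (10 µg/mL), 5B1-PE (about 1:11) and DAPI (0.5 µg/mL). Follow each with three washes.

Choose imaging settings using your faintest line, donor-only cells and a control omitting cytokeratin primaries. For each line, spike roughly 10, 100 and 1,000 cells in replicate and count nucleated, cytokeratin-positive, CD45-negative events. Report 100 × detected / spiked and check linearity. Rely on your own figures, since existing evidence is narrow and dielectrophoresis traps small cells less strongly.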